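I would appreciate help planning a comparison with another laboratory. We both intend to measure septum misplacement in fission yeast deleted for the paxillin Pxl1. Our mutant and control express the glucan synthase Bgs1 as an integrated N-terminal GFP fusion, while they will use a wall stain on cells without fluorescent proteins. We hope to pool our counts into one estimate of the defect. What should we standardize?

Standardize the Bgs1 allele first. GFP-Bgs1 partially suppresses ring sliding and septation defects in the paxillin deletion. Expect your mutant to look milder than theirs even with identical microscopy, and pooling would mix a partly rescued phenotype with the full one. Your tagged control cannot correct for that, because normal cells have almost no misplaced septa to begin with.

Ask for their untagged mutant and wild type, and grow them beside your pair. In both laboratories, stain early log-phase cultures with Calcofluor White at 50 μg/ml. Record cell length L and the distance d from the septum to the closer tip. Calculate 100 × (L/2 − d)/L and report the fraction exceeding 10%, keeping separate counts of singly septated and multiseptated cells. About a third of untagged mutant septa should exceed that cutoff.

Judge agreement between laboratories on those shared strains. If they agree, pool only the untagged counts, and list your GFP-Bgs1 results separately under their own genotype.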